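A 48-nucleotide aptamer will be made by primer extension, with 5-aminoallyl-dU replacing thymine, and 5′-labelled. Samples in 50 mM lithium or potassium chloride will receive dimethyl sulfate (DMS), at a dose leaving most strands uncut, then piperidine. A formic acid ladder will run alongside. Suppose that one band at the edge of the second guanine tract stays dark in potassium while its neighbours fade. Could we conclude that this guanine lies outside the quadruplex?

Overmethylation is the obvious worry, but with most strands uncut, multiple hits should be uncommon.

More important is that an unusual building block faces a treatment expected to do only one thing. Additional groups may react, giving products that resemble the intended ones. Hydrochloric acid, used to remove a protecting group, can also replace bromine with chlorine on a very electron-rich ring, probably by reversing the bromination, and proton NMR can miss the impurity.

Here the lookalike would be a cut at the modified base. Taken for an exposed guanine, it would make you underestimate protection.

Aminoallyl-dU does give bands with both DMS and formic acid after piperidine, by an unknown mechanism. Identify the dark band before concluding anything.

1. Assign the ladder to A, G and aminoallyl-dU, and the DMS lanes to G and aminoallyl-dU.
2. Anchor the numbering on a distinctive cluster in the known sequence.
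3. If the band remains ambiguous, probe a thymine version, which should lack any aminoallyl-dU bands.
4. Score protection only at confirmed guanines.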